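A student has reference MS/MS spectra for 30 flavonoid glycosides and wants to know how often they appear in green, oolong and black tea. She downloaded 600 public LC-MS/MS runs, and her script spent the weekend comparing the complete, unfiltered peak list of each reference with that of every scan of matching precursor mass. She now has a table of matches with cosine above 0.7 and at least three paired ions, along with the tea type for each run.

Start from cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are peak intensities. Unpaired peaks enter only the denominator, so deleting them raises the score. Fast indexed searches simplify spectra and can therefore inflate scores, which is why their hits need rescoring against raw spectra before counting.

Here, however, the script used complete peak lists. Every contradicting peak has already lowered the score, and recomputing would return the same number. She can join the tea types, count distinct samples per compound, and report the matches as putative.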